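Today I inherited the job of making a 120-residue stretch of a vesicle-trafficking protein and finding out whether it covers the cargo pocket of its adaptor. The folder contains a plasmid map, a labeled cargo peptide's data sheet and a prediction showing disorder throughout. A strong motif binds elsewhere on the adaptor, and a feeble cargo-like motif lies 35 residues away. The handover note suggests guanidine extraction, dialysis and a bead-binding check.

I can't take "no domain" to mean there is nothing to lose. Some local structure might line these motifs up and stay lost after dialysis. The beads would hardly tell me, since the anchor would still hold.

So I'll lyse cold with lysozyme and avoid denaturants and heat throughout. I'll fit a competition constant from cargo-peptide displacement and compare it with a wash-free overall dissociation constant. Close values would mean the pocket is covered. The precedent is slim, so guanidine might be harmless here, but I'd only accept that after matching native material in the displacement assay.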